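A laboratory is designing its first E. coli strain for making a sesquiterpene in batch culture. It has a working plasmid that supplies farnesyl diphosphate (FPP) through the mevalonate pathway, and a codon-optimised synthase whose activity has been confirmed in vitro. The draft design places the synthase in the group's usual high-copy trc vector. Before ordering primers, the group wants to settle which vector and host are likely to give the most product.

**Which design should be built first, and why?**

Express the synthase by itself from T7 on a higher-copy ColE1-type vector. This choice dictates a DE3 host, which provides T7 RNA polymerase. Keep FPP supply moderate, using lacUV5 on p15A. The draft risks losing around two-thirds of the attainable titre, because copy number and codon optimisation do not guarantee enough synthase. Extra enzyme speeds the final reaction and probably also eases FPP's inhibition of mevalonate kinase.

**Could adding more IPTG to the draft strain do the same job?**

It is no substitute. IPTG induces both the supply pathway and the synthase, so it cannot set their balance independently. Several doses are worth trying, but the balance has to be built into the constructs.

**How will the group know that the choice paid off?**

It should run a trc control with an identical host and upstream plasmid. More soluble synthase, less FPP and higher titre together indicate that synthase had been limiting. This check matters because the evidence is narrow, and some enzymes improve only slightly.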